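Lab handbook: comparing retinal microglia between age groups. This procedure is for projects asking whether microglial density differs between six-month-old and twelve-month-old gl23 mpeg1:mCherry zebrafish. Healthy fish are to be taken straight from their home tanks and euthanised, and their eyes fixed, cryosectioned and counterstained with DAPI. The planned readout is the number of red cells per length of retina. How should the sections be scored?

1. Confirm that both groups are uninjured. This reporter misses some macrophage-like cells one to three days after ouabain destroys retinal tissue, which is when counts need L-plastin staining. These fish come straight from their tanks without a lesion.
2. Count nuclei surrounded by mCherry. In uninjured retina the reporter covers the L-plastin⁺ population, so no additional stain is needed.
3. Score matching regions in several non-adjacent sections, to avoid counting a cell twice.
4. Average within each fish, because the animal is the replicate, and compare the ages using the reporter counts.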